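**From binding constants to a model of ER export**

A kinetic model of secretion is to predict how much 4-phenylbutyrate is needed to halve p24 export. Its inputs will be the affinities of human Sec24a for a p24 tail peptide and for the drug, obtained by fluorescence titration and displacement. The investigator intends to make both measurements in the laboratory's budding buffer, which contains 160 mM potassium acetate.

Both constants describe the B site, whose arginines bind acetate in Sec24a crystals grown at 500 mM. If acetate also competes in solution, which remains unproven, both ligands would appear too weak and the model would inherit the error. Chloride supports these binding assays, but no direct comparison shows how much difference it makes. Exchange the protein and peptide into acetate-free buffer containing 160 mM NaCl, and balance sodium 4-phenylbutyrate with equimolar NaCl in controls. Build the model from the constants measured in that buffer.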